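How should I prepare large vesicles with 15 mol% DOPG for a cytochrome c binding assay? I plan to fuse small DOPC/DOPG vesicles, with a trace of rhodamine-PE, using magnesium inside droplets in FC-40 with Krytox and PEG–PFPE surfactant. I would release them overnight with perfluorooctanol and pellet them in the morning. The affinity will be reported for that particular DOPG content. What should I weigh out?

Best answer: You will probably need less DOPG than that. This workflow retains DOPC and dye about a third as well as DOPG, so 15% becomes roughly 35%.

Analyze the starting mix and product by LC-MS/MS with internal standards. Divide each lipid's final standardized signal by its initial one, then normalize to DOPG to get its retention, r. If the ratio has shifted, divide each target fraction by its r and rescale to 100%, which suggests about 5.5% DOPG. Retention may change with the recipe, so make a pilot and recheck composition, size and yield before measuring binding.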